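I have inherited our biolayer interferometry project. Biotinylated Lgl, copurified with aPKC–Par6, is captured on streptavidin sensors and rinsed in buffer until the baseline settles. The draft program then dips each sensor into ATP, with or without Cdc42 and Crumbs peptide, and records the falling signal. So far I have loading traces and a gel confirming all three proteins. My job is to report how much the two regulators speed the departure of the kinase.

That long rinse contains no nucleotide. Stalled aPKC probably holds ADP in cells, and the regulators appear to hasten its exit. Bead-isolated complexes behave as mostly empty, and I should expect the same on a sensor. ATP alone would strip most of the kinase within minutes, hiding the regulation however finely I record it.

I will add a loading well containing 10 µM ADP in 20 mM Tris pH 7.4, 150 mM NaCl and 10 mM MgCl2, and try 10–15 minutes. Sensors will then enter 100 µM ATP, with or without 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, with ADP still present. I want 16 °C, so I must check whether our instrument can cool that far.

After subtracting matched Lgl-only sensors, I will compare early slopes against ATP alone and regulators alone.

The empty pocket is an inference, and my loading conditions need verifying. I will first confirm that ADP suppresses release by ATP alone and that the regulators restore it.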